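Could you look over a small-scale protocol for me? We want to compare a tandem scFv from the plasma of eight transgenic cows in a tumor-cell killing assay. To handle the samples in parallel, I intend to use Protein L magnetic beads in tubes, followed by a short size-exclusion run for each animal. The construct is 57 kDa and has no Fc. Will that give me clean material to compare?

Add a Protein G step between the beads and the sizing run. Protein L capture of a tandem scFv from bovine plasma brings along bovine IgG, albumin–product complexes and kappa light chain, although the charts say it doesn't bind bovine immunoglobulin. Plan for the same with beads.

Precipitate each plasma with 50% saturated ammonium sulfate, which leaves most albumin in solution. Redissolve the pellet in phosphate-buffered saline (PBS), capture on Protein L, elute with acid, neutralize and exchange into PBS at pH 7.2. Pass each eluate over Protein G and save the liquid that comes through. The resin holds most of the IgG, while your Fc-free product passes.

Then use Superdex 200 to obtain monomer with little albumin. Even a single peak will contain some of a kappa species that runs at about 50 kDa on nonreducing gels. Such monomer still directs killing of antigen-positive cells, though whether the kappa chain changes its potency isn't established.

Put all eight samples through this same sequence, and describe them as monomer fractions with residual kappa chain.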